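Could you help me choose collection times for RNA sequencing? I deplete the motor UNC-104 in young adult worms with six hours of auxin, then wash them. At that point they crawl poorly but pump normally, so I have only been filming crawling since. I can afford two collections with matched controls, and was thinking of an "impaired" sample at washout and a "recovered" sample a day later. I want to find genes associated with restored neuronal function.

Your only pumping measurement comes at six hours, possibly before a defect could appear. Each behaviour can lag protein loss by its own interval, and depletion can continue long after washing. Your "recovered" worms could therefore be regaining crawling while losing pumping, mixing both processes in your gene list.

Before sequencing, time both behaviours' decline over 1 to 24 hours of continuous auxin in age-matched young adults. Then measure both, plus UNC-104, against controls at 0, 24 and 48 hours after your pulse. Choose collections from those curves, labelling each by the functions actually impaired.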